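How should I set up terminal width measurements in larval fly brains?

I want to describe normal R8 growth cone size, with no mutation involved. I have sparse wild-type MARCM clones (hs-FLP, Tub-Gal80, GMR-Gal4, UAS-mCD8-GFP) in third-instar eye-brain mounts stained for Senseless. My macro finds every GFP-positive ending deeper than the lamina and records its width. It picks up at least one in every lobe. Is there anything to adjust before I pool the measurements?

Best answer: Getting a hit in every lobe with sparse clones is the clue. One ending is probably Bolwig's nerve, the larval optic nerve, which stays green in this genotype despite Tub-Gal80. Even with no clones, you should see one bundle entering the brain through the optic stalk. Your depth filter accepts it, mixing the ending of a whole nerve into your single-cell widths.

Mask it before running the macro. It comes from near the mouth hooks, crosses the disc, where it has no cell bodies, and finishes in the larval optic neuropil. If it is absent, check the dissection, imaging depth, driver and reporter.

Then measure an ending only when its axon leads back to a GFP-positive disc cell with a Senseless-positive nucleus. Mounts without green disc cells should return no measurements. Suspect missing Gal80 if the entire photoreceptor field glows, but not if only the nerve does.

Support for this pattern is thin, so verify it in full-genotype larvae that were never heat shocked. GFP-negative larvae cannot reveal it.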